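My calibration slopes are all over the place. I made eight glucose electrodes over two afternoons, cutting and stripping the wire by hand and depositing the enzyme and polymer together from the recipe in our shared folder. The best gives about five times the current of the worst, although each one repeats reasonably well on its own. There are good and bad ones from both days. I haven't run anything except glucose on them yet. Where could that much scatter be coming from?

My best bet is differences in exposed platinum from hand stripping, including nicks and gaps under the insulation. Uneven enzyme loading, often from grease or coating residue, comes next.

To separate them, measure the bare lengths under a microscope and calibrate all eight with fresh peroxide, say in 10 µM steps. If the glucose and peroxide slopes track together, it's mainly area or surface condition. Cut with a fresh blade against a scale, seal the insulation edge with epoxy, and clean every wire identically.

If peroxide slopes are similar, blame enzyme loading. Check whether sensitivity fell with coating order, since the monomer solution ages, then use fresh aliquots and a fixed presoak.

Some scatter will remain, so make spares and calibrate individually. Your stable electrodes are usable meanwhile.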